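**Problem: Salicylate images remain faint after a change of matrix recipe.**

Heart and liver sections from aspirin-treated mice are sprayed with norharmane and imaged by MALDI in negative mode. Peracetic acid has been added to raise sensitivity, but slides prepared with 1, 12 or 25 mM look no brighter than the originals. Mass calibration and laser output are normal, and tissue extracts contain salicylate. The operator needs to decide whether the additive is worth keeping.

**Likely cause:** The chosen concentrations lie on either side of the useful range. Enhancement, typically around twofold, is confined to the neighborhood of 5 mM. A 1 mM addition has little effect, and by 10 mM the additive reduces signal, although the matrix is still in large excess. Crystals are finest and most uniform near the optimum and become larger and irregular above it, which probably explains part of the loss.

**Remedy:** Repeat the comparison at close intervals, with microscopy.

1. Place equal droplets of 1 mM salicylate on untreated sections of both organs, in triplicate for each condition, and let them dry. Avoid bare slides, where the matrix crystallizes differently.
2. Dissolve norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. Make a plain portion and portions with 2, 3.5, 5 and 7 mM peracetic acid.
3. Set the sprayer to 70 °C, 0.1 mL/min, 1000 mm/min and 2 mm track spacing, and apply 20 passes.
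4. For each organ, calculate relative signal = mean droplet intensity with additive ÷ mean droplet intensity without it, at m/z 137.02. Also see whether the background ions at m/z 154.97 and 248.96 weaken.
5. Inspect the crystals over the tissue by polarized light or electron microscopy. Accept a concentration only if coverage is fine and even and the gain exceeds replicate variation. When candidates are indistinguishable, use the more dilute one, since signal falls steeply past the peak.
6. Verify that salicylate has not spread in dosed sections, that m/z 137.02 fragments to 93.03, and that undosed sections are blank. Suspect degradation if m/z 93.03 rises in ordinary spectra.

**Cautions:** A ratio to co-sprayed deuterated salicylate conceals enhancement because both ions rise together. Reserve it for quantification, calibrated separately for each organ. The window rests on limited evidence from one spray recipe, and its exact position and width are uncertain. Screen again after changing the matrix, spray conditions or analyte, especially for easily oxidized compounds.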